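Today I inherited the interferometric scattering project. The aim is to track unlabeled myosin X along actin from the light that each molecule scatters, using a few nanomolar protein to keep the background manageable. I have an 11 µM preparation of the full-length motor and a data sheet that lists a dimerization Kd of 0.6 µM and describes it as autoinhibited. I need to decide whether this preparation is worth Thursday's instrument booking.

A sample that has just been diluted starts with the dimer fraction of its stock, whatever microscope I use. Mine starts above 80%, far beyond the nanomolar equilibrium value. An off-rate guessed from Kd cannot rule out runs, and neither can autoinhibition, since a few active motors will do. I'll keep the booking, align on the actin first, then dilute and inject immediately, repeating this for each chamber without adding cargo. I don't know the dimer lifetime, so I'll follow run frequency against time since mixing to learn how long I can record.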